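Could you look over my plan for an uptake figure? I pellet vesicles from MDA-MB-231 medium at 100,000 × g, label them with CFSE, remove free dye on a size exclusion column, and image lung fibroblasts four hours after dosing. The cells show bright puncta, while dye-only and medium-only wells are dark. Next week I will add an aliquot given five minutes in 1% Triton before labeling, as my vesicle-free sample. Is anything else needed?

Check that the Triton aliquot really is empty, because it may give nearly the untreated signal. CFSE labels protein and the column sorts by size, so surviving vesicles and aggregates can both reach your cells. Your dark wells exclude neither. Compare treated and untreated eluates by particle counting, fluorescence and electron microscopy. If bilayers remain, pilot more detergent for longer. Fluorescent particles without bilayers suggest aggregates, so try a density gradient. Evidence here is limited, and these remedies need testing. If the puncta persist unexplained, report cell-associated CFSE-labeled material.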